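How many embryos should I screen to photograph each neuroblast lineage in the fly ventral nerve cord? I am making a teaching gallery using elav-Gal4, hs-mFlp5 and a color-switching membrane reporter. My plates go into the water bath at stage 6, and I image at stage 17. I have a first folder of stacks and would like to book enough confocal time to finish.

Change your timing before booking more hours. Flybow seems to recombine in delaminated neuroblasts rather than in the neuroectoderm, so stage 6 shocks seldom catch latecomers such as NB5-4. Shock one batch at stages 5–8 (2.5–3.5 hours after laying at 25°C) and a different batch at stage 11 (6–7 hours). Photograph early lineages from the former and late ones from the latter. Your captions should warn that first-born cells are often absent, because switching frequently follows the first division. This explanation is indirect, so log which lineages each batch supplies.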